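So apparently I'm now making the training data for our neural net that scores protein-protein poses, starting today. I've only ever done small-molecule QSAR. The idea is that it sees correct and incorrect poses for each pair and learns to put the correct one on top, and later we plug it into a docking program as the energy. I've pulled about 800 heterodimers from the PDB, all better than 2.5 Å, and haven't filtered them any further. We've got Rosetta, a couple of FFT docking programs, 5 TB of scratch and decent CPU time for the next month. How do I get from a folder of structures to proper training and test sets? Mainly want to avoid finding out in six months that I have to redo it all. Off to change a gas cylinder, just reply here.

Fix the split before generating any poses, and make correct and incorrect poses through exactly the same pipeline. Leakage between relatives and preparation artefacts are the two things most likely to force a redo.

Spend the first week curating. Use biological assemblies, and remove likely crystal contacts (PISA or EPPIC), chains under about 40 residues and interfaces with big gaps. Set antibodies aside. Cluster with MMseqs2 at 30% identity, merge groups with similar interfaces using Foldseek, and split whole groups roughly 80/10/10, much like a scaffold split. Reserve Docking Benchmark 5.5 as an external test and remove its relatives from training. You may have only a few hundred independent groups left, so look at PINDER, which offers far more dimers with ready-made splits.

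Dock unbound or predicted monomers wherever possible, especially for testing, because bound partners fit unrealistically well. Randomize their starting orientations, collect a few thousand poses per pair from both FFT programs, and add a few hundred Rosetta perturbations around the native and around good-scoring wrong poses. Then cluster down to about 1,000 and give them all the same repacking and minimization. Keep raw crystal poses out, or the net will learn to recognize crystallographic side chains.

Label with DockQ, where 0.23 is the usual threshold for acceptable, but store the continuous value, its components and each pose's origin. Train on ranking within each complex. Test on unseeded docking output, reporting top-1 and top-10 success against Rosetta's interface score, and count cases with no correct pose separately.

Pilot 20 complexes end to end first. At one CPU minute per pose, the full set costs about 13,000 core hours, and should fit in a few hundred gigabytes compressed. Back up inputs, scripts and splits off scratch.

Finally, a docking search will exploit your net's blind spots. Include some clashing and barely touching poses, keep a physical repulsion term, and save a quarter of your compute for docking with the first model and retraining on its mistakes. Don't rely on short random-start runs for that, because they stay near where they begin and can miss wrong poses that would outscore the native. FFT is the affordable source in bulk. For a handful of fairly rigid pairs, also run Rosetta's low-resolution replica-exchange docking, where partners repeatedly unbind and try new sites, then refine the poses and score them with the net. Allow roughly 36,000 refinements, or 600 core hours, per pair. Any clearly better-scoring wrong basin is a real failure, while finding none is only provisional, since Rosetta's score steered the search.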